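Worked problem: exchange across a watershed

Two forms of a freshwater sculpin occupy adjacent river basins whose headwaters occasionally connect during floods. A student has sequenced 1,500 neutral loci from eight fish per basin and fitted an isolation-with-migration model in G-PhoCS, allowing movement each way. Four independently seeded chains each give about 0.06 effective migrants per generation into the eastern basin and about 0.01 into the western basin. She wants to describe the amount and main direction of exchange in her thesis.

The usual approach is to take the two migration estimates from the posterior and report the larger as the main direction. Its weakness appears above about one effective migrant per generation. There, repeated analyses of the same data can differ in magnitude and even swap donor and recipient, probably because the populations are too thoroughly mixed to reveal which way lineages travelled.

In this problem the larger estimate is 0.06, more than ten times below that approximate boundary, and all four chains give it. The sculpins exchange far too few migrants to approach panmixia, so the usual reading applies.

The student first confirms that burn-in was removed and that each chain has an adequate effective sample size, as she would for any Bayesian analysis.

She then obtains intervals by converting every retained draw, after removing any output scaling:

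Nm(west to east) = M(west to east) × θ(east) / 4

Nm(east to west) = M(east to west) × θ(west) / 4

Here M is the migration rate and θ the population size, both scaled by mutation. Each equation uses the size of the basin that receives the fish. Working draw by draw preserves the correlation between the two parameters.

Next, she takes the median and the 2.5th and 97.5th percentiles for each direction, listing the four chains in a table. She also calculates the fraction of draws in which eastward Nm exceeds westward Nm. This is the posterior probability that the eastern basin received more effective migrants.

Finally, she states the result directly. Gene flow was low, at about 0.06 effective migrants per generation eastward and 0.01 westward, each quoted with its credible interval. If the posterior probability is high, she describes the exchange as mainly eastward. The thesis needs only the ordinary qualification that these estimates depend on the fitted model.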